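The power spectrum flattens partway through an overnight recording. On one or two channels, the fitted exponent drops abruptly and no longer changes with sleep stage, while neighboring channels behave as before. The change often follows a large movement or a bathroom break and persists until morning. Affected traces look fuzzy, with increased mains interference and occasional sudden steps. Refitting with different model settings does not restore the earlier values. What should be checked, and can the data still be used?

This is most likely an electrode that lost good contact during movement. Higher impedance admits mains interference, unstable contact produces steps, and broadband noise buries the neural signal, flattening the spectrum regardless of stage. Refitting cannot undo that, but the earlier data and unaffected channels should be usable.

Find the onset in the unfiltered traces and compare it with the video or overnight log. Then check these causes in order:

- The electrode may have lifted or lost gel. For scalp recordings, measure impedance before removal, then clean, regel and secure it, aiming for below 5–10 kΩ with passive electrodes.
- A connector may be loose or a lead damaged, especially if it was unplugged for the break. Gently move the external cable while watching the signal, then reseat or replace it. For implanted electrodes, this is the first suspect, and the clinical team should check it.
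- An amplifier input may be faulty. Move the lead to a spare input. If the noise disappears, stop using the original one.

If two affected bipolar channels share a contact, inspect that contact first.

Mark the affected channels as bad from just before the triggering movement until morning. Do this before average referencing, which would spread the noise, and rebuild any bipolar pairs involving them. Keep the earlier segment if its spectra look normal, but remember that early sleep is rich in N3 and short of REM, so stage comparisons should use matched time windows across channels. If too little remains, drop the channel and use a clean neighbor.

A notch filter leaves the broadband noise behind, and interpolation provides no independent exponent, so neither rescues this analysis. Large slow waves may remain visible, but score sleep from backup channels where possible.

For future nights, add strain relief and check signals after every reconnection. Plotting mains power and high-frequency power per channel across the night makes these failures easy to spot and gives you an exclusion rule that does not rely on the exponent itself.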